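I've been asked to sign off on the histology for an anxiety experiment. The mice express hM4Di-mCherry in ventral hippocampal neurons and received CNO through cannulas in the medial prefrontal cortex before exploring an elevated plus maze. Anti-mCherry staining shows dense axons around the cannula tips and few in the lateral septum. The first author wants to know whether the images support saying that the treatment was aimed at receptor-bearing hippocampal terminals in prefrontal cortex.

Faint fusion staining would worry me if the ligand had been given systemically and we were using the images to rule pathways out. Inhibited cell bodies can reduce output through axons with no visible receptor.

Here the CNO went into prefrontal cortex. It acts on receptors within reach of the infusion, so receptor location is exactly what I need, and hM4Di-mherry staining shows it. An unfused reporter might reveal more septal axons, but that wouldn't change the answer.

I'll do the routine checks. For each mouse I'll confirm expression in the ventral hippocampus, plot the cannula tips on the atlas, and verify labeled axons just beneath them. I'll apply the planned exclusions for misplaced cannulas or failed expression without looking at the behavior. I'll also check that the infusion volume suits the target and that vehicle and receptor-free CNO controls are reported.

If those are in order, I'll approve this sentence: "CNO was infused into medial prefrontal cortex at sites containing dense hM4Di-mCherry-positive hippocampal axons." No additional tracing is needed.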